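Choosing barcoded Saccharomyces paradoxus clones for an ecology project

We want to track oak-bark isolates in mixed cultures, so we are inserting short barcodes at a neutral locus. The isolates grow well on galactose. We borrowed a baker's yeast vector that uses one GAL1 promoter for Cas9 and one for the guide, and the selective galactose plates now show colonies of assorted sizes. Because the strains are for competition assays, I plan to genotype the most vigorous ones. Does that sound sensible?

Judge fitness after the vector is gone. Vigor on these plates may mean that the duplicated GAL1 promoters have recombined, probably leaving the marker in a plasmid that can no longer edit. In baker's yeast, this makes large colonies poor candidates, while the burden of Cas9 and DNA repair keeps correctly edited ones small.

I would expect something similar in S. paradoxus, but that is an extrapolation, so check it on your first isolate. Let a thinly seeded plate grow until the slow colonies can be lifted. Collect about ten small and five large, keep track of which is which, and look for the barcode by PCR from outside the homology arms. Confirm clear positives by sequencing.

If the small class does better, concentrate on it thereafter. With an edited fraction p, testing ln(0.05)/ln(1 − p) colonies, rounded up, finds at least one 95% of the time. That would be four at p = 0.6.

Then cure the plasmid and compare each clone with its wild parent, setting aside any that stay slow.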